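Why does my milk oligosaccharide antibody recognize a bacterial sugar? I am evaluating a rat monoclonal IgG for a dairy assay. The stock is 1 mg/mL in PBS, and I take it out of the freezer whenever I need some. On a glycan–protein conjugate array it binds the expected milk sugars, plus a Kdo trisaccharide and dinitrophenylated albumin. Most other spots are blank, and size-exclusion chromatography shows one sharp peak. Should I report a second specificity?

I would hold off. Those two extra spots are known to attract IgG damaged by freezing and thawing, probably through aggregation or partial unfolding. The resulting pattern can look quite selective, and your sharp peak does not exclude it.

Make a fresh batch, neutralize it promptly after elution and measure its concentration. Array some without ever freezing it. To the remainder, add either one part 1 M trehalose per four parts antibody or one part 10% bovine serum albumin per nine. That gives 0.2 M or 1%, respectively. Correct for dilution, freeze small aliquots quickly, keep them at −80 °C and use each once. Don't expect either additive to rescue your old tube.

Compare old, fresh and protected material at equal concentrations, alongside an identically treated protein-specific antibody. If the extra spots appear only with the old stock, attribute them to handling. If they persist, try preparative size exclusion and an independent binding assay before claiming anything.

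Protection has been examined in very few antibodies, so this comparison also checks that it works for yours.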